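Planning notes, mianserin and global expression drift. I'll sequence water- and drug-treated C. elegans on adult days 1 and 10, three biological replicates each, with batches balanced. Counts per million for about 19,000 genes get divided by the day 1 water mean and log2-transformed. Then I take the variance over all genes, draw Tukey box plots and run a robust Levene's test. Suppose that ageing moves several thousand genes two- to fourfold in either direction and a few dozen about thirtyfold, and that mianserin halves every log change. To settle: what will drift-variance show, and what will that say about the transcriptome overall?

Variance squares each change, so let's check whether the extreme genes take over. Roughly, 4,000 genes moving 1.5 log2 units contribute 9,000 squared units, while 40 moving 4.9 units contribute about 1,000. The extremes supply only a tenth, and we would need several hundred to rival the broad shift.

Next we ask what cancels against the reference. A counts-per-million scaling error adds the same constant to every log ratio, leaving variance untouched. Sampling noise doesn't cancel, and day 1 water samples look slightly too tight because they form their own denominator. Still, an illustrative noise level of 0.2 to 0.3 log2 units adds only 0.04 to 0.09, against an ageing signal near 0.5. We should filter out near-zero counts consistently to keep it small.

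We therefore expect variance to rise by roughly 0.5 in water and 0.13 with mianserin, since halving every log change quarters the variance. Noise will make the raw ratio somewhat less than fourfold. The treated box plots will be tighter, especially in the tails, and Levene's test should be significant, although correlated genes exaggerate its certainty. This reflects a broad damping of age-related change across thousands of genes, and it would survive removing the extreme few dozen.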